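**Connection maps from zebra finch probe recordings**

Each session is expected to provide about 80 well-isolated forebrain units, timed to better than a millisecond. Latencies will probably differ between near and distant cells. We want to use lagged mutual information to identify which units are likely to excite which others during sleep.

Mutual information cannot distinguish raised firing from lowered firing. In simulated networks, this lets anticorrelated pairs, usually unconnected, crowd the best scores. That is a reason to check our bird data.

1. Plot cross-correlograms at 1 ms and look for positive peaks at believable latencies. Try scoring each pair at its peak, since an unsuitable lag can give an excitatory synapse a negative sign.
2. At that lag, count bins where both units fire (n11), neither fires (n00) or only one does (n10, n01). Retain pairs with n11·n00 − n10·n01 above zero. This is the key step when many leaders are negative. Do not label the rejects inhibitory, as sign cannot establish that.
3. Power-transform the remaining scores to minimize skewness. Regress out the sender's average outgoing score times the receiver's average incoming score, both excluding the pair, to remove nonspecific background.
4. Run the entire procedure on simulations with similar rates and latencies, because gains in models may not carry over to birds. Use it for the maps once it improves recovery there.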